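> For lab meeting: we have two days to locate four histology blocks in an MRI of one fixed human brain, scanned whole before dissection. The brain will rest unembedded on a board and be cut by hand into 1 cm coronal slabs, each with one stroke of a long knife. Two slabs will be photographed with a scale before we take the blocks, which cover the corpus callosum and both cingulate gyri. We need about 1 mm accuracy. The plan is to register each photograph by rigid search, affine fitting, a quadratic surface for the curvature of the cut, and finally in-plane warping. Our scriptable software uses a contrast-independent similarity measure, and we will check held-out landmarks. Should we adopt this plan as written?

What I will write down is an MRI coordinate for each point in a block. For it to be right, the surface exposed by the knife has to be one that the model can draw through the brain as it lay in the scanner. A smooth cut on the board only guarantees that if the tissue has deformed smoothly in between.

Different contrast between photograph and MRI is already handled by the similarity measure. Sawing ridges should be small with a single stroke. Gentle knife drift and overall sag suit a quadratic, and spreading of the slab under the camera suits in-plane warping. None of those makes me want to change anything.

But is the brain moving as one piece? Anatomically, the hemispheres are separated by a deep fissure and joined at this level mainly by the callosum. With no embedding, one can settle or be dragged slightly forward of the other. The knife then cuts a perfectly smooth surface through displaced halves. When I map that surface back into the scan, it has a step at the fissure, with the two cingulate gyri lying at different front-to-back positions despite being neighbours in the photograph.

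A single quadratic cannot make that step. It would split the difference, with its error concentrated near the midline, exactly where our blocks are. In-plane warping cannot correct depth, although it could make the wrong section look convincing. Held-out landmarks might miss this too, because the callosum and cingulate run front to back and look similar on adjacent coronal sections. I cannot know the shift beforehand, but a few millimetres seems plausible even in fixed tissue, and that would exceed our tolerance.

Letting the halves differ costs a mask and a little scripting. If they have not moved, the fits should simply agree.

I am fairly confident we should amend the plan. I would keep the whole-slab rigid search, then run the affine, quadratic and warping stages separately for each hemisphere, blending only across the callosum. For the held-out check, I would choose nearby features that change quickly with depth, such as vessels and sulcal branch points.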